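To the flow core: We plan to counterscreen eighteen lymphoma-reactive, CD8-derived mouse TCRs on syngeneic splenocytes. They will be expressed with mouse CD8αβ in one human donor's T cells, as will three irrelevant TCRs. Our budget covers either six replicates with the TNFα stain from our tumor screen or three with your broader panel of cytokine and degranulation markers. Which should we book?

Thanks for the details. Human cells might react to mouse targets on their own, but your donor-matched irrelevant TCRs will measure that.

Our concern is that the first option clears candidates because one response is missing. If a signal needs more than the thing you're seeking, genuine examples go unseen. Microscopists meet this with the copper pump ATP7A, which stains visibly when gathered in the Golgi but can seem absent when the same amount is spread out.

For you, recognition may be present without being strong enough to yield cytokine, probably because splenocytes present less antigen. Extra replicates could just make you more confident in a false clearance.

Book the broader panel, with CD107a as the primary readout. It can be distinctly positive on splenocytes when a tumor-reactive TCR gives only marginal TNFα. Collect the antibody beforehand, since it goes in as coculture starts. Add brefeldin A and monensin after one hour and stain at five. Treat reproducible CD107a as self-reactivity even without TNFα, and confirm weak positives by blocking MHC class I.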